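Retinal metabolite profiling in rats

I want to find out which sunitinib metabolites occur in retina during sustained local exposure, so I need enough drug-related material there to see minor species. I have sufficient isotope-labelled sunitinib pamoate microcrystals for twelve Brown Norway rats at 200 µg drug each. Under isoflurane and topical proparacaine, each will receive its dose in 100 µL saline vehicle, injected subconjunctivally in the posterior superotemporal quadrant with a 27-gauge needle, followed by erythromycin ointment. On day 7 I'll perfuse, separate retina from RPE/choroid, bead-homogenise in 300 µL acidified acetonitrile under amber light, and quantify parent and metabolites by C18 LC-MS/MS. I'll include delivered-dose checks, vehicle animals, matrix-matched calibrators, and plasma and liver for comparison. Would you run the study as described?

Seeing minor metabolites depends on how much drug reaches the retina, so I begin with whether the dose stays where it is placed. A rat eye is roughly 6 mm across, which makes 100 µL comparable to the volume of the whole globe. The subconjunctival space comfortably holds, as a rough estimate, a few tens of microlitres at most. I would expect a tense bleb that leaks through the 27-gauge track or spreads into the orbit. Escaped crystals would be blinked away or groomed off and swallowed, shrinking the depot and potentially adding liver-derived metabolites. Delivered-dose checks might reveal this loss, but could not recover your limited labelled material.

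The large volume also buys little. Release from poorly soluble pamoate crystals depends on the solid retained against the sclera, and extra saline is soon absorbed.

Drug that dissolves must then cross the choroid and RPE, where Brown Norway melanin will bind sunitinib strongly. That could reduce early retinal exposure, but it also creates a reservoir over seven days, so I would keep the strain. Pigment carried into the retinal sample could inflate its apparent content, although you already separate those tissues, and visible pigment offers a practical warning. Perfusion removes most blood-borne material, while plasma and liver help with interpretation. Your question is which metabolites occur in retina, so proving that they formed there is unnecessary.

During extraction, amber light limits photoisomerisation, and acidified acetonitrile should recover the parent and its likely basic metabolites. The 300 µL volume dilutes a small tissue but is reasonable for bead homogenisation. Matrix-matched calibrators address ion suppression, though species without standards will remain semiquantitative.

I would make one change: give the same 200 µg in about 10 µL, as a roughly 20 mg/mL suspension that passes your needle evenly. I cannot predict the fraction lost at 100 µL, but I am fairly confident that it risks low, erratic exposure and falsely absent minor metabolites. I would run the remainder as described.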